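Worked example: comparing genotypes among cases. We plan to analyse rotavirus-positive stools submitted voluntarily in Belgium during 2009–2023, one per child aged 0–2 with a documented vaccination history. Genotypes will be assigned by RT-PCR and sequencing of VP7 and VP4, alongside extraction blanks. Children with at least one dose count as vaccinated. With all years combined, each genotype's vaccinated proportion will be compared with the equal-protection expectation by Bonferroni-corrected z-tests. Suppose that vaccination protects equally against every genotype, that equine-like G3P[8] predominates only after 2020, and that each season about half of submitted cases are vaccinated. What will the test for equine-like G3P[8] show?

If the vaccine protects equally against every genotype, it reduces each genotype's cases among vaccinated children by the same factor. Within a season, every genotype should therefore have the same vaccinated proportion as the cases overall, which here is about one half.

Combining years deserves a moment's thought, because equine-like G3P[8] comes mostly from the seasons after 2020. If vaccinated children made up a larger share of submissions in those seasons, perhaps because the pandemic changed who was tested, this genotype would inherit that larger share and appear to escape the vaccine. That requires both the genotype mix and the vaccinated share to change over time. Here only the genotype mix changes. A genotype concentrated in the last three seasons draws on cases that are half vaccinated, and so does one spread over the whole period. However the seasons are weighted, the average remains about one half, so pooling creates no association.

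The observed and expected proportions will thus differ only by sampling noise. With 400 equine-like cases, for illustration, we would expect about 200 to be vaccinated, usually within roughly 20 either way. Bonferroni correction holds the chance of a false positive across all the genotypes to about 5% or less, and it is smaller still for this one.

The test should show no significant departure from equal protection, with about 50% of equine-like G3P[8] cases vaccinated.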